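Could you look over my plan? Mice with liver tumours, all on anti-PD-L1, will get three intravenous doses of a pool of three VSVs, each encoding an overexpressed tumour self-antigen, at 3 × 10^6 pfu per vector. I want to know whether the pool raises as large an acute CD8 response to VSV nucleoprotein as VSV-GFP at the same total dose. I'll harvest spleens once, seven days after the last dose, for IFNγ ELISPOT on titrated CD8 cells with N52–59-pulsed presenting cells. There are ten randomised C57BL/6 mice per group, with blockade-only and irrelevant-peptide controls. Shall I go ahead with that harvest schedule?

The main timing question is where seven days after the last dose falls in the response. CD8 responses to VSV usually peak about a week after priming, and neutralising antibody increasingly limits what later injections deliver. You haven't given the spacing, but with doses a few days apart you may be sampling early contraction. N52–59 is strongly immunodominant in C57BL/6 mice, so responders should still be plentiful, and both groups share the same schedule. That supports an acute comparison without having to hit the exact peak.

I also considered whether splitting the dose among three vectors reduces the nucleoprotein available for priming. Every vector encodes N, and both groups receive 9 × 10^6 pfu per dose, so the input is matched. An insert might slow replication or recruit competing T cells, although tolerance should keep responses to self-antigens comparatively small. Any resulting reduction would be a real property of the pool and part of what you want to measure.

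The cells themselves won't all stay in the spleen. Tumour-bearing liver can retain activated CD8 cells, and the pool might alter inflammation there. However, both groups have tumours, systemic virus and blockade, and intravenous VSV primes strongly in the spleen. Nothing here suggests a difference in trafficking large enough to make it a misleading place to compare the systemic response.

Once the cells are on the plate, a strong response could merge spots and make unequal groups look alike, but your titration lets you read within the countable range. Using CD8 cells with separately pulsed presenting cells also limits differences in splenic composition and presentation. The irrelevant peptide will reveal secretion carried over from activation in the mouse, while blockade alone supplies the baseline without virus.

Yes, go ahead with the single harvest on day seven. I'm reasonably sure that ten randomised mice per group will reveal a substantial shortfall in the nucleoprotein response if there is one, and I see no need for another time point.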